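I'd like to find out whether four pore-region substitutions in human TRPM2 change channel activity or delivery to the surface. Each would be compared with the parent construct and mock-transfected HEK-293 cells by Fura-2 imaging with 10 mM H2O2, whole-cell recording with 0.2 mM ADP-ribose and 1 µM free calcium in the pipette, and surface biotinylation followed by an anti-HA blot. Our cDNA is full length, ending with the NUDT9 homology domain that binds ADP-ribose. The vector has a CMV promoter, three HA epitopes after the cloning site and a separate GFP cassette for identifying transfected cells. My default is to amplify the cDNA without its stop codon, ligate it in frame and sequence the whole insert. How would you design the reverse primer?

The reverse primer decides whether the protein ends at its native residue or continues into a linker and three HA epitopes, so I need to settle that before worrying about frame.

I need HA somewhere for the blot. Biotin labels the extracellular face and the epitope is detected after lysis, so either cytoplasmic terminus would serve. GFP has its own cassette and needs no read-through. Sequencing the whole insert covers PCR errors and frame mistakes.

What would the default attach the tag to? The protein ends in the NUDT9 homology domain, which in human TRPM2 must bind ADP-ribose and pack against the rest of the channel for gating. Thirty or more extra residues there could disturb folding or those contacts. I don't know that they would, but nothing stated shows that this fusion works.

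Would my assays get around that? Patching uses ADP-ribose directly, and peroxide acts largely by generating it, so both depend on the same domain. An impaired parent might still reach the surface and blot normally, leaving little activity against which to compare the pore mutants. The mock comparison would expose a dead parent only after cloning, and partial impairment could pass unnoticed because every construct shares the tag.

The N-terminus isn't guaranteed to be neutral either, but its extreme end precedes the folded channel core and seems the safer place. I can add a Kozak sequence, start codon and HA through the forward primer, then compare that parent's currents with untagged TRPM2 before making the mutants.

So I'll tag the N-terminus and keep the stop codon. From 5′ to 3′, the reverse primer will have about six spare bases, a cloning site absent from the insert, the reverse complement of the stop codon, and the reverse complement of the last 20 to 25 coding bases, leaving the vector's HA epitopes untranslated.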